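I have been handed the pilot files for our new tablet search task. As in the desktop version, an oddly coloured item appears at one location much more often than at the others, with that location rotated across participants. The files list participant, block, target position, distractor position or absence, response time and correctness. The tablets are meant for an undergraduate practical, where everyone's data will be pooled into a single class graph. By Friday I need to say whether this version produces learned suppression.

The end product is one pooled graph, so the quantity I care about is a group mean. That settles how much analysis I need.

I would be wary if the students were going to correlate their own suppression scores with, say, memory span. An individual's score partly reflects how much distractors capture that person, and its reliability can depend on a few unusual people. I would then partial out capture using the distractor-absent trials and recheck reliability without bivariate outliers. Here nobody is ranked and nothing is correlated across people. Differences in distractibility add spread around the mean, which the ordinary standard error already covers. The usual paired comparison is right.

First, I will confirm from the files that the tablets delivered the intended location probabilities and rotation.

Second, I will remove practice trials and apply our standard limits for anticipations and very slow responses, fixing those rules before looking at the effect. Errors will be set aside for the accuracy analysis.

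Third, I will calculate each participant's mean correct response time for frequent-location, rare-location and absent distractors. Comparing the last two across the group will tell me whether the colour is distracting on this screen at all.

Fourth, I will take rare minus frequent for every participant. With n people, t is the mean difference divided by SD/√n, on n − 1 degrees of freedom, where SD is the standard deviation of the differences. I will report the mean and its 95% interval.

Fifth, I will compare error rates, to make sure that faster responses were not bought with more mistakes.

Finally, I will draw the three condition means as the class would see them. If the advantage is clearly positive and large enough to show with a class-sized sample, I will approve the task. If the interval is too wide to tell, I will ask for more pilot participants.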